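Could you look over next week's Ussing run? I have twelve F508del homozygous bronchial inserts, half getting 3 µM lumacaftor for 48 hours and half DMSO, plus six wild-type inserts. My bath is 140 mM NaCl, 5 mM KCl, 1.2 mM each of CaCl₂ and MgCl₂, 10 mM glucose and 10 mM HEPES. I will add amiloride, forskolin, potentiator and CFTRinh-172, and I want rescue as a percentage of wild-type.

Your current comes from channels that reach the surface and then open, and rescued F508del appears to open better with phosphate available. Your bath has none, so expect to miss over half the rescued current while wild-type stays unchanged, lowering your percentage.

On both sides, replace 4.9 mM of the KCl with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, then set pH 7.4 warm. Keep apical sodium, which this response needs. Calculate 100 × corrected/wild-type from the inhibitor-sensitive currents. Evidence remains limited, so check a few matched inserts without phosphate.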